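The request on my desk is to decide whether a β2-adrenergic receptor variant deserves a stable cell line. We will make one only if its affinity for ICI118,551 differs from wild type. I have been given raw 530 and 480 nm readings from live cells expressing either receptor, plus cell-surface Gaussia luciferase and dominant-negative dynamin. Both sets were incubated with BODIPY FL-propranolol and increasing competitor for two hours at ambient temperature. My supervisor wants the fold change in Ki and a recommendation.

A fold change will mean something only if both curves reflect binding alone. These readings are bystander BRET, which also responds to the amount of receptor at the surface. Dominant-negative dynamin does not hold that amount constant, since receptors can still arrive. With β2 receptors at room temperature, low ICI118,551 concentrations drive the signal upward, perhaps through externalization, although that mechanism has not been tested.

Could the distortion cancel between the two receptors? I cannot assume so. I know nothing about this variant's response, and unequal humps could look like unequal affinities. I will plot the existing data, but base the decision on plates incubated on ice, where the wild-type curve behaves normally.

First, I will transfect each receptor with the luciferase and dynamin constructs at about 20:1:5. I must confirm that the variant gives a signal, as even a working assay spans only around 0.01–0.03 BRET units.

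Next, both get 300 nM tracer and the competitor dilutions in HEPES-buffered saline for 2 hours on ice. Each needs its own tracer-only, tracer-free and saturating-competitor controls. A duplicate plate at room temperature will show whether any rise depends on warmth.

I will then add 5 µM native coelenterazine, with no wash, and read straight away. From each 530/480 ratio I will subtract the tracer-free value, then normalize to the matching tracer-only wells.

Before fitting, I will look for low-dose points reproducibly above 100%. Removing them or pinning the top would merely hide the trouble. A rise that persists on ice calls for an optical interference check in cells with no transfected receptor.

For monotonic curves, I will fit one site and calculate Ki = IC50/(1 + 300 nM/Kd). Each receptor needs its own tracer Kd on ice, and a longer incubation must leave both IC50 values unchanged.

Finally, I will divide variant Ki by wild-type Ki. I will recommend the line if the difference holds across independent transfections, noting that these affinities were measured in the cold.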